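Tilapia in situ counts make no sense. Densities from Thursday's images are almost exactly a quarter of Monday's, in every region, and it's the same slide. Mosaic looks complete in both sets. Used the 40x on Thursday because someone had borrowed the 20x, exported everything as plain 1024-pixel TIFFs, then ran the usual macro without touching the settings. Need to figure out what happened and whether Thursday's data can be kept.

The macro almost certainly applied the 20x calibration to your 40x images. Each field is half as wide, so it holds a quarter as many cells. Thursday's data can be kept.

1. Confirm that cone spacing in pixels is twice Monday's.
2. Get the 40x scale from the original files or a stage micrometer. With the same camera and zoom, micrometres per pixel should be halved.
3. Rerun with that scale, checking for a hard-coded field area. Double any pixel-based lengths and quadruple pixel-area limits.
4. Count a few fields by hand to verify detection.

Multiplying Thursday's densities by four is also fine if the hand counts match. The smaller fields will be noisier, so add more if needed, and put the objective in future filenames.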